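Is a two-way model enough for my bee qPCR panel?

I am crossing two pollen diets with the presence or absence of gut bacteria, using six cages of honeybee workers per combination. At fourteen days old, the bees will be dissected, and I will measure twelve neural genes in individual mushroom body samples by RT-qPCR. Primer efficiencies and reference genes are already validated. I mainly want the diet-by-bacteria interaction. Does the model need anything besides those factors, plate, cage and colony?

It needs each bee's behavioral state. Workers caged in darkness diverge into nurse-like and forager-like types by day 8, unevenly among cages. Across the brain, this can involve an order of magnitude more genes than gut bacteria do, and the mushroom body region is especially affected. Since the difference is in the tissue, qPCR inherits it just as sequencing does. One combination that happens to be rich in forager-like bees can look like an interaction.

Dissect extra, randomly chosen bees and assign states before filling plates. Extract each unwashed, gutted abdomen in hexane for ten minutes, quantify cuticular hydrocarbons by GC–MS, and cluster their proportions with those of nurses and pollen foragers from your hives. Support the forager-like label with lower body weights, gut weights and blind hypopharyngeal gland scores.

Test whether your treatments change state using a binomial mixed model. If they do, select randomly, because matching would erase part of their effect. Otherwise, balance states across all four combinations. Present the interaction with and without a state term, as the improvement is expected but unproven.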